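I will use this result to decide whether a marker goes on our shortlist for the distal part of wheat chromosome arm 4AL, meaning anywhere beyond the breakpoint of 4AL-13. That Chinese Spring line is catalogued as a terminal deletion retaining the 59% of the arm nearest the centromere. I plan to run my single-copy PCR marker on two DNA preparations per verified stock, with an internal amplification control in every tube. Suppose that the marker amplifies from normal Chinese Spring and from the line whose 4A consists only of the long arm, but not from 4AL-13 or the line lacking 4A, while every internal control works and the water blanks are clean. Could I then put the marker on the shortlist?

The inference rests on missing bands, and a DNA preparation can bring inhibitors into the tube along with template. Here the internal control amplifies in every reaction, and two preparations agree for each stock, so failed PCR is a poor explanation. The control could compete with the marker for reagents, but it would also do so in normal Chinese Spring, where the marker amplifies. The shared genetic background makes a primer-site polymorphism unlikely too.

Wheat primers can also recognize related copies on the other two genomes. If these did, I would expect a band in the line lacking 4A. There is none, so the product depends on 4A, and its presence in the long-arm line places it on 4AL. That arm contains segments translocated from 5A and 7B, as well as inversions, which complicates predictions from 4B or 4D. This test locates the marker directly on the present-day arm, however, so its ancestry does not alter the reading.

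The deletion stock could be missing more than its catalogued segment, because the chromosome breakage used to make such lines can leave additional lesions. A loss on another chromosome cannot explain the result, since the marker is already assigned to 4AL. To mislead me, there would have to be a hidden deletion within the retained 59% that happened to cover this particular marker. That is possible, but much less likely than the marker lying in the 41% known to be absent, and a shortlist does not demand final proof.

Finally, the 59% figure is a cytological measurement, so it does not translate exactly into a sequence coordinate. But distal is defined here as beyond this line's breakpoint, wherever that falls, and an error in the percentage would leave the classification unchanged.

Yes, with that pattern you could put the marker on the shortlist. I would be confident in reading it as lying on 4AL beyond the 4AL-13 breakpoint.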